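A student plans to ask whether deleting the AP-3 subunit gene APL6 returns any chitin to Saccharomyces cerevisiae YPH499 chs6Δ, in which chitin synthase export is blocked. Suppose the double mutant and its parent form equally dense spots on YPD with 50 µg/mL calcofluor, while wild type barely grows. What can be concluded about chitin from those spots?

Concluding that no chitin returned would be wrong, because apl6Δ partly restores it in this strain. A spot reports only whether inhibition crosses a threshold. Two chitin levels below that threshold give the same spot, so equal growth cannot establish equal chitin. Harsher conditions can inhibit for other reasons, and limited evidence suggests that YPD with 100 µg/mL does so.

Repeat on buffered synthetic complete medium with 50 µg/mL calcofluor, beside YPD and dye-free plates, and expect partial inhibition of the double mutant. Then settle the disagreement by measuring chitin against the parent.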